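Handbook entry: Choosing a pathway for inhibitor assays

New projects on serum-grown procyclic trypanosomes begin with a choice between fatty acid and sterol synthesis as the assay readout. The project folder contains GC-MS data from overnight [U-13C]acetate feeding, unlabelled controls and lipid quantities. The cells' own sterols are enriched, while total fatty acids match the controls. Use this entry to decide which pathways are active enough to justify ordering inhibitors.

1. Keep both pathways for now. Fatty acids are five to ten times more abundant, so equal acetate incorporation gives that much less enrichment, which natural 13C can hide.
2. Divide independently estimated tracer carbon incorporation by pool carbon to predict enrichment. If it approaches control scatter, feed [1-14C]acetate, because its background is negligible.
3. Transesterify the lipids and separate them by thin-layer chromatography, so each class is counted alone.
4. Divide band dpm by medium dpm per nmol of acetate, hours and cell number. Choose using these rates, because apparently unlabelled fatty acids can rival sterols.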